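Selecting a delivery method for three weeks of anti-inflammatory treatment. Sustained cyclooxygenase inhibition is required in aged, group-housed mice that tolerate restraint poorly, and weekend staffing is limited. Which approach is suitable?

Medicated chow is the best fit, since it needs no restraint, separation or weekend dosing. I'd use ibuprofen at 375 ppm, a well-established regimen for chronic mouse studies that gives roughly 40 to 60 mg/kg/day. Introduce the matching control diet a week early, and put some pellets on the floor for frail animals.

Levels will dip during the day because mice feed mostly at night. Pilot a few aged mice and measure serum thromboxane B2 (for COX-1) or target tissue PGE2 late in the light phase to see whether inhibition holds.

The alternatives suit particular needs:

1. Carprofen in drinking water, at about 10 mg/kg/day, is quicker to set up and longer acting, though it favors COX-2. Change bottles twice weekly and check intake. Don't substitute meloxicam, since mice clear it too quickly to maintain daytime levels and raising the dose risks gut injury.
2. Celecoxib chow is preferable if COX-2 inhibition alone is enough, as it is gentler on the gut, although the kidney risk remains.
3. A four-week subcutaneous osmotic pump is the fallback if daytime troughs are unacceptable. It requires anesthesia and a sufficiently soluble, stable drug.

Aged mice are more vulnerable to NSAID gut and kidney injury, so agree on the dose and stopping rules with your vet. Start on a Monday, and weigh them in a cup daily that week, then twice weekly. Ask weekend staff to report hunching, pallor or dark stools the same day.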